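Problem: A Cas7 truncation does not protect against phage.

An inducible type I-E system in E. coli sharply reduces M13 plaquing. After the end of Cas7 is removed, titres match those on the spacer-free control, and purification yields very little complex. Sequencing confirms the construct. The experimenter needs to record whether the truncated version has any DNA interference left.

Action: Transform already induced cells with a target plasmid, using escape-mutant and empty plasmids in parallel. Neither normal plaquing nor poor purification proves inactivity. Multiple rounds of infection seem to conceal weak defence that can still stop a plasmid establishing. Across three or more competent batches, take log10 of the empty-to-target efficiency ratio and deduct the spacer-free baseline. Consistent loss of target transformants, with escape transformants unaffected, counts as activity however far it falls short of the parent. This advantage has been little tested, so verify it with a known weakened variant.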